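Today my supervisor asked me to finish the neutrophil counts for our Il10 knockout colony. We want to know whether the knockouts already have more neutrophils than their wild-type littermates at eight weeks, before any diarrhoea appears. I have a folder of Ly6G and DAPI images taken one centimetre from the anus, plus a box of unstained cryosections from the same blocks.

That position worries me. Unlike proximal epithelium, which has little or none, the distal lining is rich in Ly6G even in normal mice. A few early neutrophils could be swamped by colonocytes, and subtracting wild-type counts would assume that the knockout's epithelium is unchanged.

I will stain the spare slides for E-cadherin, neutrophil elastase and DAPI. I will set epithelial cells aside first, then count the remaining elastase-positive cells, spot-checking for ring-shaped or lobed nuclei. If the healthy littermates score much above zero, I will look for misclassified epithelium.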